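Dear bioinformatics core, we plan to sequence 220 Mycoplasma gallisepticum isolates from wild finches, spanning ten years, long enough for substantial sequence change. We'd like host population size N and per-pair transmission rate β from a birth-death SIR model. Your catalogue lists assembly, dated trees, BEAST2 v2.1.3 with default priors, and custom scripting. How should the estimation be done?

With bacteria one usually fears too little temporal signal, but your sampling span covers that. The harder task is separating two quantities whose effects multiply, because overshooting one can mask undershooting the other. Early spread among your finches reflects βN.

Our catalogue analysis can make N about fivefold too large and β about tenfold too small, suggesting abundant hosts and feeble transmission. The reason is unknown, other facilities' results vary, and for a bird bacterium it remains a suspicion.

Please order a custom analysis alongside BEAST2. We would estimate N and β by approximate Bayesian computation, using a tree-shape kernel to compare your dated tree with about ten simulated trees per proposal. This tends to recover both better, though we would take removal and sampling rates from BEAST2. To learn whether the bias applies here, we would first run both methods on simulated alignments with 220 tips, your sampling dates and known parameters.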